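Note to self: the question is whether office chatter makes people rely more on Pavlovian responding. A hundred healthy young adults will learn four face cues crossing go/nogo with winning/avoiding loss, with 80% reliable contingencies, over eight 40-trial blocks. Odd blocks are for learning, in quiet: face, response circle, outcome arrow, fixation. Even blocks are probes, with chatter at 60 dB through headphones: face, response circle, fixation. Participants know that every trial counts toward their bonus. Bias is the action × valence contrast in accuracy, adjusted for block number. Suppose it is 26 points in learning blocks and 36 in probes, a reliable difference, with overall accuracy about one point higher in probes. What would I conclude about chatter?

Start with what a participant experiences on a learning trial. A face appears, they respond or withhold, and an arrow tells them the outcome. That information can correct their next response to the face. On a probe trial there is chatter, but there is also no arrow. Two things have changed together in every probe block.

Could the missing arrow matter by itself? The Pavlovian tendency is to act for reward and hold back under threat of loss. Feedback repeatedly corrects that tendency on the two cues where it is wrong. Without feedback, recently learned responses may fade while the faces keep their general association with winning or losing. People also lose any reason to try an unfavoured response just to see what happens, so existing preferences, including biased ones, may be expressed more consistently. Either process could enlarge the contrast in complete silence.

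Other worries are less serious. Participants know that probes count toward the bonus, so the stakes remain, and their steady accuracy argues against general disengagement. Probes always follow learning blocks, but adjusting for block number handles a smooth practice trend reasonably well. With a hundred participants and a reliable difference, chance is not the leading explanation either.

Does the slightly higher accuracy show that removing feedback was harmless? Suppose accuracy rises six points on the two cues that suit the Pavlovian tendency and falls four on the two that oppose it. The gap widens by ten points while the average rises by one. Chatter could produce that pattern, but so could the absence of outcomes, and no statistical adjustment can separate conditions that always coincide.

I would conclude that bias is greater in the probe blocks, and that the effect of chatter remains unknown. I am very sure of that limitation, although feedback removal is only a plausible explanation. The next experiment should compare quiet and chatter probes in counterbalanced order, both without arrows and with headphones worn throughout.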